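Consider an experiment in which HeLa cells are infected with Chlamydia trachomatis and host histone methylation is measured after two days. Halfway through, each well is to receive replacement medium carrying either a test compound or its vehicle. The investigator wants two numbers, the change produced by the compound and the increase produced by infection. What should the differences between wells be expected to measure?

Start by listing what contributes to each reading. Let B be the signal in untouched uninfected cells, and let I be the increase from an undisturbed infection. These are population values, since only some infected cells become hypermethylated. An untouched infected well reads

U = B + I.

Replacing the medium at 24 hours partly suppresses the 48-hour increase, as is known for H4K3me3 and H4K20me3 with serovar L2. Call the amount lost L. An infected well given fresh medium alone reads

F = B + I − L.

Let S be any further change from solvent, and D the change from compound under those conditions. The vehicle and compound wells read

V = B + I − L + S,

C = B + I − L + S + D.

It follows that C − V = D, so the compound comparison is fair for refed cultures. However, V − B = I − L + S. Even with an inert solvent, the infection's effect comes out too small. Because I and L appear together in every refed infected well, no amount of replication separates them.

The procedure follows from the missing terms.

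1. Include untouched uninfected, untouched infected and medium-only infected wells to obtain B, U and F.
2. Confirm hypermethylation by calculating I = U − B.
3. Calculate L = U − F. This measures the loss, which the treated wells still suffer.
4. Decide whether the remainder, F − B, is large enough relative to the scatter for your question. If so, retain medium replacement.
5. Otherwise, add vehicle to the existing medium and compare the reading with U. If it falls short, investigate solvent or handling. If it matches, try delivering the compound by that route.

Report C − V from identically handled wells as the compound's effect, and U − B as the full effect of infection.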